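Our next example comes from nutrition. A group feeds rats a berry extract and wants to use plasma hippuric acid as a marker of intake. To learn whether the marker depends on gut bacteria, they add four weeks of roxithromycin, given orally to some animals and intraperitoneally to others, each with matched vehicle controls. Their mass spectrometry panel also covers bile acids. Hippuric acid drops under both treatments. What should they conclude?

Most people would first subtract the injected response and call the remainder bacterial. But injected roxithromycin enters the gut, and even renally cleared vancomycin can mimic oral dosing when injected repeatedly. Subtraction could erase the effect you want.

Instead, compare each arm with its vehicle, marker by marker. Expect hippuric acid to fall either way; alone it cannot prove bacterial involvement, since it also requires host glycine conjugation. Look for falling secondary bile acids and, more selectively, rising taurine-conjugated primary bile acids. Evidence here is limited, so confirm exposure by measuring fecal drug.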